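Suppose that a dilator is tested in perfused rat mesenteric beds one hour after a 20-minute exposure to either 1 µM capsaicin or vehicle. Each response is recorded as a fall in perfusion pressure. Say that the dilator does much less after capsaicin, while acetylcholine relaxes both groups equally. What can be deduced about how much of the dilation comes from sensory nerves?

As rough bookkeeping, write acetylcholine relaxation as A = N + P + H, for nitric oxide (NO), prostanoids and hyperpolarization.

Capsaicin releases the sensory peptide CGRP, which opens endothelial pannexin-1 channels, and N nearly vanishes within an hour. By then P has risen to compensate. An unchanged A therefore does not establish an unchanged N, and the dilator's lost response could reflect silenced nerves, missing NO, or both.

To find N, eliminate the other terms. Remove P with 10 µM indomethacin, started 15 minutes beforehand and maintained. Remove H by contracting with 70 mM KCl in place of equimolar sodium. KCl alone leaves N + P, which still conceals the loss. Now apply 100 nM acetylcholine for one minute:

NO-dependent relaxation (%) = 100 × pressure fall / KCl-induced pressure rise.

Compare capsaicin with vehicle at the dilator's testing time. Preserved relaxation supports the usual neural reading. Reduced relaxation, with a normal response to the NO donor SNAP (300 nM, two minutes), places a deficit in the endothelium. In that case, assign the dilation to nerves only after confirmation without capsaicin, such as by phenol denervation.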